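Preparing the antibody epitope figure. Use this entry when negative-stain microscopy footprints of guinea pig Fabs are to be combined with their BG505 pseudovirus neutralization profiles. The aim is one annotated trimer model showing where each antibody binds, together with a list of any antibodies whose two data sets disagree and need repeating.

1. Do not treat P291S loss as contradicting a C3/V4 footprint. This 289-glycan knock-in abolishes neutralization by some guinea pig antibodies binding there, outside the 241/289 hole.
2. Compare separate S241N, P291S and T465N viruses with the parent and mutants at 339, 363, 392, 357–360 and 396, because individual losses are shared between epitopes.
3. Match hole footprints to S241N loss with most C3/V4 changes tolerated. Match C3/V4 footprints to S241N tolerance with 339/392 dependence, since 357–360 and 396 changes also impair C3/465 antibodies.
4. Order repeats when the full profile conflicts with the footprint.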